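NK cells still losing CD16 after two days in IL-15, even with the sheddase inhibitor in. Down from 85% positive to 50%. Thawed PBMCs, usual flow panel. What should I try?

My first bet is incomplete ADAM17 inhibition over the two days, since IL-15 keeps stimulating shedding. Add fresh inhibitor 30 to 60 minutes before the cytokine, renew it at 24 hours, and try your current dose alongside a threefold higher one, with matched DMSO. Typical starting points are 5 to 10 µM batimastat or 10 to 20 µM TAPI-1. Check that your compound covers ADAM17, since GI254023X mainly targets ADAM10. Keep it in the harvest and staining buffers too, and work cold, because CD16 can be shed within minutes.

The next possibility is stress after thawing. Rest the PBMCs overnight at about 2 million per ml in 1 ng/ml IL-15, then take your baseline. Compare 1, 5 and 10 ng/ml for the stimulation and use the lowest that gives the response you need. DNase during thawing helps if the cells clump.

The population in your gate may also be changing. CD56dim cells, which carry most of the CD16, can die preferentially, and IL-15 raises CD56, moving survivors out of a fixed CD56dim gate. Gate on all live CD3-negative, CD14-negative, CD56-positive cells, add counting beads, and record CD16 intensity as well as percentage. Two days is too short for outgrowth to explain much. If your medium contains human serum or a therapeutic antibody, compare it with plain FBS medium, since IgG can interfere with clone 3G8 binding and immune complexes drive CD16 loss.

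To separate these, run one donor with low and usual IL-15, each with vehicle, single-dose inhibitor and renewed inhibitor, and stain at 0, 24 and 48 hours. Rescue by renewal points to inadequate coverage, while falling NK counts point to death. Also give a spare aliquot 50 ng/ml PMA for 30 to 60 minutes, with and without inhibitor. If CD16 isn't protected, replace the stock or raise the dose.

If the loss persists, ADAM17 may still be responsible, since neither daily renewal nor protection in a brief PMA test guarantees a two-day block. Check with an ADAM17-blocking antibody such as D1(A12), and compare fresh cells to see how much comes from freezing.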